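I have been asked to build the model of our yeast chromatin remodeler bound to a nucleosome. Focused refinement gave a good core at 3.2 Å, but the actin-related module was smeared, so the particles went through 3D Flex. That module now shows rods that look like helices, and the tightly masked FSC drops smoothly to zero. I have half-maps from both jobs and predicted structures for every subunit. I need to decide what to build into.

Most people would refine everything against the flexible map on the strength of that curve. But its half-maps share one deformation model, which can put matching noise into both. If that noise sits mostly in the solvent, the tight mask hides it. Noise substitution corrects for correlation caused by masking, so it won't settle this.

My first job is therefore to take the mask off. From unfiltered half-maps, I'll calculate FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²) per shell, where F₁ and F₂ are their Fourier coefficients. I need four curves: flexible and gold-standard focused, each unmasked and with the same tight mask.

I'll follow the unmasked curves right out to Nyquist. They should fall early and stay near zero. A plateau, bump or rise in the flexible one alone suggests overfitting, and I'll note where it starts. If both have it, I'll look for something shared, such as duplicate particles. Then I'll compare density and local resolution between maps, treating core and module separately.

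If the curve is clean and the density better, I can refine against the flexible map to its local resolution, though that doesn't prove it unbiased.

If the curve is suspect, I'll distrust detail at or finer than the onset and use the flexible map only for the module, provided it is resolved at clearly coarser resolution. I'll low-pass filter to the module's local resolution or slightly coarser and fit the predictions with distance restraints, leaving side chains uninterpreted. The complete model then gets refined against the focused map with reference restraints.

Finally, I'll check the helices against the filtered density, calculate model-map FSC against the focused map, and report masked and unmasked curves with the map behind each region. How often this problem occurs isn't established, so my own curves must decide.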